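An essential input can look optional when something else in the experiment does its job. Bacterial mutants sensitive to manganese scarcity, for instance, can grow normally in manganese-free medium if other metals are restored. A little iron rescues them, possibly by substituting in their enzymes, and a screen misses them.

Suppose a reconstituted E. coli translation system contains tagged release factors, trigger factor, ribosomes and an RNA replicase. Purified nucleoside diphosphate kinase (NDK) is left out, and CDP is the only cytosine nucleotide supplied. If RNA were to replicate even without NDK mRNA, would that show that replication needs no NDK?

The inference treats "not added" as "absent", which fails whenever the remaining ingredients can fill the gap.

- Manganese corresponds to newly translated NDK.
- Iron corresponds to host NDK accompanying the components.
- Normal mutant growth corresponds to replication without the message.

You would underestimate the requirement for NDK. And whereas iron is added deliberately, this enzyme must be purified away or discarded with its carrier.

Discard trigger factor, since translation proceeds without it and even stringent repurification can leave it rich in NDK activity. Clean the remaining proteins with two stringent affinity passes and the ribosomes with salt and detergent, accepting a lower protein yield. Then retest: if host NDK was responsible, replication should fall without the message and return with it.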